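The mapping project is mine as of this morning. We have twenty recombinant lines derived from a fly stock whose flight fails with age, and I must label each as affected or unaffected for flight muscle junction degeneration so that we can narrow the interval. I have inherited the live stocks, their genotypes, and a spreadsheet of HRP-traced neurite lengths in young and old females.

Wrong labels would misplace the interval, and these lengths cannot supply reliable ones. Membrane stays HRP-positive after synapses deteriorate, so an affected line could easily have steady or expanding arbors. I will stain both ages for Synapsin and dPak alongside HRP, locate boutons by HRP only, and score the percentage carrying each marker against cutoffs from young controls. "Affected" will mean a greater decline with age than in the matched background. Since the evidence behind this is limited, I will first verify that the score separates the two parental stocks.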